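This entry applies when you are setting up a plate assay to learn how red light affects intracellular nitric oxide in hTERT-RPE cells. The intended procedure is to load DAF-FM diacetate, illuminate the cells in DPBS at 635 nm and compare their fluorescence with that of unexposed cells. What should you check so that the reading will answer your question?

Check the buffer's fuel before adjusting the lamp, because it determines the direction of the response. With 5 µM dye and 60 minutes at 800 µW/cm², expect an immediate rise of about 15% in 8 mM pyruvate and nothing detectable without substrate. In 8 mM succinate, expect a fall of about 20% an hour later. Unexposed cells are roughly three times dimmer without substrate, and six times dimmer in succinate, than in pyruvate.

The fuels' different entry points into the respiratory chain are only a candidate explanation. Cell health, dye loading or dye chemistry could be responsible, so a fall does not prove that NO decreased.

1. Make DPBS with 8 mM sodium pyruvate your standard exposure buffer. How glucose, complete medium or other pyruvate concentrations measure up is not known, so test them before substituting.

2. Set out pyruvate, no substrate and your intended fuel on a single plate. Expose replicate wells of each and cover matching wells with foil.

3. Add exposed and covered cell-free wells for every buffer. Use free DAF-FM in these, as the diacetate needs esterases from cells to respond.

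4. Read the plate as soon as exposure ends, and repeat after an hour.

5. Subtract each buffer's covered mean from its exposed mean. Divide by that covered mean and multiply by 100 for percent change.

6. Inspect the raw numbers too, since a weak baseline inflates percentages. Trust a shift when covered replicates cluster tightly and exposed values lie clear of them.

7. Use an independent NO assay if cell-free wells shift similarly, or if your conclusion rests on the signal being NO.

When no buffer produces a rise, check dye loading and light dose. When your intended fuel produces a rise that needs cells, keep it. When pyruvate alone does, run the assay in pyruvate.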